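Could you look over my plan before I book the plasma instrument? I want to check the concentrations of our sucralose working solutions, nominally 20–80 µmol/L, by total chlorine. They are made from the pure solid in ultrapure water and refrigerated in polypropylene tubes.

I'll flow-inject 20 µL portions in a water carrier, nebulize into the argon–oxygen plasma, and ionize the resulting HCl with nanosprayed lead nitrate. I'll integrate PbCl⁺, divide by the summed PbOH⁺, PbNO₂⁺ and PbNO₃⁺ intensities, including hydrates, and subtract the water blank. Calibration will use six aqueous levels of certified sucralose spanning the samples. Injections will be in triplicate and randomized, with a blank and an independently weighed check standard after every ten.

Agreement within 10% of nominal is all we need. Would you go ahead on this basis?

My first question is whether chlorine in sucralose will give a predictable PbCl⁺ signal. With three chlorine atoms per molecule, these solutions contain 60–240 µmol/L chlorine, or 1.2–4.8 nmol per injection. Conversion to HCl and transport to the ionization region may be incomplete, which could matter if the calibrant were a different compound. Here, both standards and samples are sucralose in water, so those losses should affect them equally.

Next I wonder about the denominator. Forming PbCl⁺ consumes reagent ions, so the ratio could curve at higher concentrations. However, six levels spanning the samples should reveal any curvature. Summing the main lead species and their hydrates also reduces sensitivity to spray fluctuations and shifts in hydration. There are no buffer salts to disturb the ion chemistry, and the small carbon load is matched by the standards.

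Stray chloride is another possibility, because the plasma cannot tell where chlorine came from. Yet a 10% error in the weakest solution would take about 6 µmol/L of extra chloride, roughly 0.2 mg/L, which is far more than I would expect from ultrapure water and clean polypropylene. Background from the carrier or lead nitrate appears in the blank. HCl can linger on surfaces, but the samples span only a fourfold range, and the recurring blanks and check standards should expose meaningful carryover or drift.

Finally, total chlorine would not reveal degradation, since any breakdown products would remain in the tube and still be counted. That would concern me in a stability study, but sucralose is very stable in cold water, and you are checking solutions prepared from pure solid. It is also too soluble and nonvolatile for adsorption or evaporation of the compound to be likely problems.

I am fairly confident that none of these risks threatens a 10% tolerance, and the independently weighed standard will test that directly during the run. I would book the instrument and go ahead as planned.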